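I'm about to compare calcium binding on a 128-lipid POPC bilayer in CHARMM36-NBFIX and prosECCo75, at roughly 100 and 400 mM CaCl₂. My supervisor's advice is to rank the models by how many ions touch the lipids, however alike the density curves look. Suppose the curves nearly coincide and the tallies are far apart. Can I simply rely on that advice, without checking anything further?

Yes, you can rely on the advice for this system. With these two force fields on POPC, calcium is distributed in much the same way along the normal, yet far fewer ions bind under NBFIX. Close curves and distant tallies are what you should expect, and you don't need a separate test to decide which to believe.

You do need to confirm that your own runs are adequately sampled, which uses the trajectories you will already have. Mark each Ca²⁺ as bound in frames where it is within 0.325 nm of any phosphate or carbonyl oxygen, and look for repeated switching between bound and free. Both models exchange ions on POPC, but the longest prosECCo75 contacts last roughly ten times longer, so inspect those runs most closely. Extend any run with few departures.

Then divide the mean number bound by 128. Plot it against the concentration measured far from the membrane, which may differ from your nominal 100 or 400 mM. Once you see exchange, report the ranking that the counts give.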